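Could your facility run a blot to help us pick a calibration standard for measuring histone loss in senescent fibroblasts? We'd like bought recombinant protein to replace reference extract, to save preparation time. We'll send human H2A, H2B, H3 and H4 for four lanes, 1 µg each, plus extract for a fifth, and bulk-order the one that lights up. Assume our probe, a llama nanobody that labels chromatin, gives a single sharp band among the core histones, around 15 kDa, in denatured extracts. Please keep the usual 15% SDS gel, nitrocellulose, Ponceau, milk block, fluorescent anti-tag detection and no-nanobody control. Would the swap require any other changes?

Fluorescence on this blot marks a position where the nanobody finds a binding surface after transfer and blocking. The plan takes one sharp band to mean one histone, which could then be bought alone. That requires the band to contain a single relevant protein, and the recombinant version to carry the same epitope.

Routine detection problems are unlikely, since the probe already works on denatured extract. One microgram is ample, Ponceau will confirm transfer, and the no-nanobody lane will expose background from the anti-tag reagent. A requirement for a modification missing from bacterial protein is possible, although general chromatin labelling gives no particular reason to expect it.

The weaker assumption is that a single band implies a single polypeptide. H2A and H2B are both about 14 kDa and run close enough to overlap on a 15% gel, with H3 nearby and H4 further ahead. As SDS is removed during transfer and washing, overlapping histones can partly refold and associate on the membrane. H2A and H2B are natural partners, and their dimer presents the acidic patch, an exposed docking surface for many chromatin-binding proteins. Nanobodies often recognize folded surfaces, so this one could bind dimer that re-forms just where the two bands overlap, giving a sharp signal even from denatured extract. An equivalent H3 and H4 epitope is less plausible because those partners separate well.

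If so, all four individual lanes would stay dark while the extract lit up, wrongly suggesting that recombinant protein cannot work. This is a risk rather than an established property of the probe, but covering it costs only one lane.

Run the blot with a sixth lane containing 1 µg each of H2A and H2B together. If a single histone gives a strong signal that mixing does not enhance, order it. If the mixture is clearly stronger or alone positive, order the pair as an equimolar standard, and interpret the assay as reporting both partners jointly. If only the extract lights up, keep the reference extract and withhold the bulk order.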